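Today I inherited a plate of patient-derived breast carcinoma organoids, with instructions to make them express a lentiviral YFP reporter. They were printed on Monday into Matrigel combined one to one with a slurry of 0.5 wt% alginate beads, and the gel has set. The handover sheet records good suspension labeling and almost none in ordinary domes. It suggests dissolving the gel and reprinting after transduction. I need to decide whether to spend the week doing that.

I should leave the print intact and add vector to its medium. My instinct was that Matrigel between the beads would block entry and alginate's fine mesh would make things worse. But neither material alone predicts this microgel composite, where I can expect close to nine in ten organoids to show signal. Reprinting would probably waste the week. Because support for this is limited to one organoid type and reporter, I will try a few doses in spare wells first, keep one vector-free, and count positive organoids several days later.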